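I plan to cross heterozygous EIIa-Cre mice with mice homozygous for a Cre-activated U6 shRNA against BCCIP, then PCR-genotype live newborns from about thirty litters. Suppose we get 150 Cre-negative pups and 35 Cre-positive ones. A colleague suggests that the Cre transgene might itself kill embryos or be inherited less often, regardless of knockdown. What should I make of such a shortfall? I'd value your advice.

Every pup inherits one shRNA allele, and half should inherit Cre. The 150 Cre-negative pups therefore predict about 150 Cre-positive siblings, leaving roughly 115 missing, or 77%. Each litter averages five negatives and 1.2 positives, consistent with an ordinary litter of about ten losing four.

For Cre alone to explain this, it would have to kill three quarters of its carriers or be transmitted at 19% instead of 50%. Cre can damage DNA at high expression, but EIIa-Cre is a routine deleter line that is viable and fertile even when homozygous. Even a generous 10% disadvantage would remove only about 15 pups, against 115 missing.

Recombination timing also deserves consideration. EIIa-Cre acts early but often mosaically, so some carriers may retain enough BCCIP to survive. If the mother carries Cre, oocyte stores can also activate the shRNA in Cre-negative embryos. Both effects would narrow the gap rather than create it.

The shortfall is best read as BCCIP knockdown killing most Cre-positive offspring before or around birth, with the 35 survivors probably mosaic or incompletely knocked down. Cre alone is an implausible explanation for a loss this large. Genotyping embryos from timed matings would establish when they die.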